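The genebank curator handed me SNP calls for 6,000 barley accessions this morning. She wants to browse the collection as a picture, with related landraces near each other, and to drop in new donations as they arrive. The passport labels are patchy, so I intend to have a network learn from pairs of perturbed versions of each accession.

My instinct is to blank out calls, but that alone could roughly quadruple classification errors on new donations, and blanking more won't fix it. I need changes the network cannot spot.

For each version, I'll draw a rate uniformly between 0 and 0.99 and shift markers by one allele with that probability: 0 and 2 go to 1, while 1 goes either way evenly. So much heterozygosity is absurd for barley, but realism isn't required. Blanking follows as an extra.

Since the benefit is unproven for inbreds, I'll compare both schemes on withheld, reliably labeled accessions.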